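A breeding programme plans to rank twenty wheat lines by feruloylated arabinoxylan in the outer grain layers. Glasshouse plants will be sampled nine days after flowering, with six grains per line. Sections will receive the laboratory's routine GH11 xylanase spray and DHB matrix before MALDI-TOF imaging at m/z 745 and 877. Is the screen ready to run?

The score depends on size alone, in a reaction that makes many related products. Different combinations of building blocks can reach the same size, and all are then tallied as the desired one. Assays of reverse transcriptase jumping between templates overcount in this way, because jumps to the wrong template can give products of the right length.

Here a pentose plus an acetyl falls two daltons short of a feruloyl, and natural heavy isotopes make up the difference. The breeders could therefore select their most acetylated lines by mistake.

The digest must change. Young wheat arabinoxylan is so heavily acetylated that the M+2 isotopes of 743 and 875 hide the feruloylated peaks. Combine the xylanase with an acetylxylan esterase shown to spare ferulate, and incubate for three hours at 40 °C in saturated humidity. Adjust the dose until no 42 Da ladders remain. Rank lines by their feruloylated-to-nonferuloylated ratios after confirming that 743 and 875 are absent in each.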